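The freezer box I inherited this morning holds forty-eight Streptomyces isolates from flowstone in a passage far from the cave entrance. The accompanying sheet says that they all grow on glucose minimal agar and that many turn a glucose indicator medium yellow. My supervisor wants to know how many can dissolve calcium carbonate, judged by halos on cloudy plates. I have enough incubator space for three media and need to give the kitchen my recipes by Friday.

Most people would start by putting glucose in every plate, reasoning that sugar gives acid and acid dissolves chalk. That could cost me more than half of the dissolvers. With cave Streptomyces, glucose can promote clearing on dilute nutrient agar yet suppress it on minimal agar, for reasons still unknown. My most important plate is therefore minimal agar with the sugar left out.

1. I will order that as, per litre, 2 g CaCO₃, 0.5 g L-asparagine, 0.5 g K₂HPO₄, 0.2 g MgSO₄·7H₂O, 0.01 g FeSO₄·7H₂O and 10 g agar. I must write "no glucose" on the request, since the standard recipe includes it. I will also report the nitrogen source, because ammonium salts can cause acidification during growth.
2. Its partner will be identical apart from 5 g/l glucose, to catch any strains that need sugar.
3. The third slot can go to 1:100 nutrient agar with 2.5 g/l CaCO₃ and 2 g/l glucose. Its sugar-free counterpart is the least likely to clear, so I will skip that.
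4. Every isolate goes on all three for four weeks at 28°C, beside uninoculated plates. Growth and clearing get separate columns.
5. I will give the positive fraction for each medium, then the fraction positive on any as a lower bound.

The evidence for suppression is limited to one genus from one cave, so I should check my own collection. Within the minimal pair, I will compare how many clear only without glucose against how many clear only with it.

The yellow indicator results cannot replace any of this, since acidifiers often leave carbonate agar cloudy. Nor would healthy growth on glucose make a missing halo conclusive. No isolate gets called negative until I have read its sugar-free plate, and even then I will write "no detectable dissolution" and name the media. Positives will show what these strains can do in culture, leaving open what they do on the flowstone.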